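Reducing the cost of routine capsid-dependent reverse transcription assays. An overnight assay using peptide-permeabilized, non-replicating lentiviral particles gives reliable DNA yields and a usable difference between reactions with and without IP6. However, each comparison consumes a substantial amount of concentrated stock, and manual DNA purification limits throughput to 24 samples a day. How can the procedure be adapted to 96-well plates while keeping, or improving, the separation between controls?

Run 10 to 20 µL reactions in sealed PCR plates with a heated lid, and replace purification with direct qPCR.

- Test three-, ten- and thirtyfold less stock, keeping late DNA well above background. Dilution also reduces IP6 carryover.
- Retitrate the peptide at the new input, with and without IP6 (about 5 to 20 µg/mL for melittin). Too little melittin can give good yield yet narrow the gap, so choose a dose where the ratio between controls plateaus and yield stays strong.
- Finish with 0.2 mg/mL proteinase K at 55°C for 30 minutes, then 95°C for 10 minutes. Dilute tenfold and assay 2 µL for late products.
- Include no-dNTP and RT inhibitor wells, and DNase-treat the intact stock to lower plasmid background.

Compare one plate against your current purification, checking that serial dilutions stay linear. If inhibition persists or copy numbers are too low, use magnetic bead cleanup in plates.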